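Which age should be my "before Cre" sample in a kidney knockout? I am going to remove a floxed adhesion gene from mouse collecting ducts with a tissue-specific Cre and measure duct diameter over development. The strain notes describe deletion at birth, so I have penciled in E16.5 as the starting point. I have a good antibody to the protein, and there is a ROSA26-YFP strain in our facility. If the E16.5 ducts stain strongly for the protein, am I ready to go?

Not yet. Strong staining tells you that the protein is present, and that can be true after Cre has started working.

The example I would keep in mind comes from the testis. In mice on a mixed C57BL/6–129 background, AMH-Cre inserted in Plekha5 activates ROSA26-YFP in essentially all Sertoli cells by E12.5, which is ahead of the expected time. The product of floxed Nr5a1 is still in those cells then and cannot be detected at E13.5. Labs do not all get the same result with this timing, and it gives you no date or lag for a kidney driver. Your strain notes may be right, but you need to check them in your own mice.

The main job is to cross in that reporter. Collect kidneys carrying Cre, YFP and wild-type alleles of your gene at E16.5 and at birth. Immunostain for YFP and compare the share of collecting duct cells that are positive. Even patchy labeling at E16.5 means that Cre has acted, and your starting sample may already contain recombined cells.

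If E16.5 is positive and you need the onset, try younger embryos. A first sample that is fully labeled gives only a "by this age" statement. You need an earlier negative stage, so pick a candidate, stain it, and move again if it is labeled.

Next, work out when the protein disappears. Co-stain for it and YFP over several ages in floxed kidneys, beside Cre-positive controls with the wild-type gene, and score the duct cells themselves. Reporter activation, excision of your gene and loss of its protein are three events, so report each stain for what it measures.

You can skip the onset search if you only want newborn ducts without the protein and you verify that by staining. Since you want a true "before", hold off on the diameter series until YFP has shown you an unlabeled age.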